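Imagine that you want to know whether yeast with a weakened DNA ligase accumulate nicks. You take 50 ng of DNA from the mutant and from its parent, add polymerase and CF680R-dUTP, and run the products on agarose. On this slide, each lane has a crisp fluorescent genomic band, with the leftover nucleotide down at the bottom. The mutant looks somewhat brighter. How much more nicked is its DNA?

You cannot tell yet. That dye stock also contains fluorescent impurities that run alongside genomic DNA, so even a beautiful band overstates incorporation. Add the same background to both strains, and their ratio slides toward one. No dye standard curve will undo that.

Repeat the labeling, and spin every stopped reaction through a P30 gel-filtration column before you load it. Small molecules stay in the resin while your DNA comes through. Treat no-DNA and no-polymerase controls identically, with full dye, and check that they are nearly blank. Now compare background-subtracted fluorescence per microgram of recovered DNA.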